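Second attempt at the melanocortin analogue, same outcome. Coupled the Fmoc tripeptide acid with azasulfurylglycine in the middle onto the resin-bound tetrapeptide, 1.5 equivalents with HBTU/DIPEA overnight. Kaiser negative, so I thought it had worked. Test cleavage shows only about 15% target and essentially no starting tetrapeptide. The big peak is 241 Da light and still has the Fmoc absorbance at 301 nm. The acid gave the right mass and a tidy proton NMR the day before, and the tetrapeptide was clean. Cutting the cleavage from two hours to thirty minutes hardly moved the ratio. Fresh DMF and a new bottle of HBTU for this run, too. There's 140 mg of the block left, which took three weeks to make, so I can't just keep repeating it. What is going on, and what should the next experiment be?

Most likely the block is breaking apart on activation and delivering only its first residue, which explains the negative Kaiser and retained Fmoc. If its C-terminal residue is phenylalanine, 241 Da matches that (147) plus azasulfurylglycine (94). Deprotonation of the sulfonyl-bound hydrazide nitrogen is the suspected trigger, and the remedy is to protect it. Omitting base is no safeguard, since DIC alone can cyclize such blocks to a sulfahydantoin.

Contaminating Fmoc-amino acid would give the same product, but your NMR would have shown that much. Cleavage damage fits poorly with the unchanged ratio.

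First, without spending any block, couple the ordinary first Fmoc-amino acid to a little tetrapeptide resin. Coelution and matching MS/MS would confirm the big peak's identity.

Then treat any leftover tert-butyl ester precursor with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, for one hour at 0 °C and 18 at room temperature. Purify, then cleave with 1:1 TFA/dichloromethane for 1.5 hours. Protecting the acid directly is less certain, so risk only 20 mg, with an extra equivalent of carbonate, and confirm two Fmoc groups by LC-MS.

Try 5 µmol of resin overnight with 1.25 equivalents each of protected block, DIC and HOBt. Judge by LC-MS rather than Kaiser before scaling up. Piperidine removes both Fmoc groups, so cap first and watch for extra acylation later. On-resin alkylation would need N-terminal Alloc.

If the deletion persists, stop screening reagents and avoid activating that acid. Make the 4-nitrophenyl sulfamidate of the protected C-terminal pentapeptide and join it to the Fmoc-amino hydrazide, piloting in solution. The failed resin is already acylated, so recoupling won't rescue it.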